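To pick the better vaccine, immunologists measure how much rabbit antibody halves parasite growth. I read that an identical vaccine can score differently in a later group of animals, even with all samples assayed together. The reason is unknown.

Mortality curves are similarly slippery. A treatment seems to slow aging in one mouse cohort and to lower baseline risk in another, probably because the fitted parameters offset each other as husbandry changes. In both fields, statistics computed within one group miss what choosing that group contributed.

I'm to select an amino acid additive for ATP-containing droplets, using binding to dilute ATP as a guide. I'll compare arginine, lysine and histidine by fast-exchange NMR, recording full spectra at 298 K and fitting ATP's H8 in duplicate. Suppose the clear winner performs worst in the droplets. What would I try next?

H8 would be my single cohort, though only the logic carries over. Other ATP protons can rank weak partners differently, for uncertain reasons, and my duplicates wouldn't show it. I might abandon affinity as a guide without ever having established the order.

Happily, I need no new samples to look. I'd fit every resolved, nonexchanging proton, treating extreme values from small or near-straight shifts sceptically. Then I'd rank by shared Kd with the spread displayed, or report protons separately if large, saturating shifts clashed. I'd retain only orders that outlast each proton's removal and, with pooling unvalidated for such pairs, confirm them by another binding measurement before choosing again.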